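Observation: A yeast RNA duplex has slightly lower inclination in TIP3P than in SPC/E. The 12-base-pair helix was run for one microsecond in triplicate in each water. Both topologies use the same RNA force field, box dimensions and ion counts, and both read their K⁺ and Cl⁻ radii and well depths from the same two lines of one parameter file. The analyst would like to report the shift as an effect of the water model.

That reading is sound, provided the shift exceeds the noise. Such comparisons become ambiguous when each water brings its own ion parameters. The potassium commonly paired with SPC/E binds RNA more than its TIP3P counterpart, and it can account for much of an apparent water effect. Here both topologies use identical ion parameters. Water is the only ingredient that changed, and exchanging the ion sets would simply reproduce the existing systems.

Proceed with the ordinary comparison.

1. Plot inclination against time for every run and discard the initial relaxation. Check that the central base pairs remain intact.
2. Average inclination over the central eight pairs. Leaving out two at each end limits the influence of fraying, which also makes end-to-end distance a poor substitute.
3. Treat each run's mean as one observation, because successive frames are correlated. Calculate the mean and standard deviation, s, of the three runs in each water.
4. Subtract the TIP3P mean from the SPC/E mean. The standard error of this difference is √(s₁²/3 + s₂²/3). Build a confidence interval with Welch's t method, since there are so few replicates.
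5. If the interval excludes zero, report a water-model effect for this duplex, RNA force field and ion set. Otherwise, extend the runs or add replicates, and describe the shift as unresolved for now.

The two waters may still leave different numbers of cations touching the RNA. With the ion parameters fixed, that would itself be a consequence of changing the water, so it would not undermine the attribution.

Keep the conclusion to what was compared. It does not establish a particular mechanism, such as minor-groove bridging, and it does not show which water gives the more realistic helix. State the shared ion parameters in the methods so that readers can see what was held constant.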